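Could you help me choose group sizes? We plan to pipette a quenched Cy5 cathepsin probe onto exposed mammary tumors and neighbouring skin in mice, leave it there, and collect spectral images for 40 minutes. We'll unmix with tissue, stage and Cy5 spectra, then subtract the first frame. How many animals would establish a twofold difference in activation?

Your count depends on what the measurement contains, and you will be reading a product with its starting material still in view. Anything glowing in the same band gets credited to the target, and if it varies, no starting value corrects it. Microscopists meet this with the drug dynasore, whose fluorescence mixes with that of green fluorescent protein and mimics a protein interaction.

Your extra emitter is intact probe, which glows despite its quencher. Subtracting the first frame removes only its starting glow, so later pooling overstates activation and drainage understates it, which can distort the contrast and add scatter. You could end up spending animals on an artefact.

Intact probe can have a measurably different spectrum, so try it as a separate component in a pilot. Record it on skin immediately after application, and record activated probe over tumor at its peak, around 30 minutes. Subtract each site's pre-probe autofluorescence, check that the two shapes differ by more than replicates do, and unmix with both, plus tissue and stage. The gain in accuracy is unknown, so calculate group sizes from the pilot's between-animal variation in the activated component alone.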